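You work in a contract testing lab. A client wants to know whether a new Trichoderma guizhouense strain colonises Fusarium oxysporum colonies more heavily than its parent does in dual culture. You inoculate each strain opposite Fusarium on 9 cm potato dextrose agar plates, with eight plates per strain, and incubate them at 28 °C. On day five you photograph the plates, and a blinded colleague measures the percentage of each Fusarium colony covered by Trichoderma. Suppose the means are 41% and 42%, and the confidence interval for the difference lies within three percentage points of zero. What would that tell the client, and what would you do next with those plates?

It helps to put the percentages into real sizes. A Fusarium colony 4 cm across occupies about 13 square centimetres, so 41% coverage is roughly five, and three percentage points is less than half of one. The comparison is therefore tight enough to show real similarity in coverage. Blinding guards against biased outlining, and eight plates per strain were evidently enough.

Could the measurement have run out of room? If both strains had covered everything, a faster one would be hidden, but more than half of each colony remains uncovered. Could day five be too early? Trichoderma can advance a centimetre or more a day at 28 °C, so the colonies have probably been in contact for a couple of days, and substantial overgrowth has clearly occurred. Later behaviour might differ, but that does not undermine this comparison.

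What does run out is the information in each patch of the photograph. Once a patch counts as covered, it scores the same whether it holds a thin web or a thick mat with hyphae running down among the Fusarium. Area mostly records how far the front has travelled, while the client asked how heavily the colony is colonised. One strain could put twice as much mycelium into the same five square centimetres without changing the score.

That material is still on the plates, although it will keep growing if we wait. Weighing cannot separate the two fungi, and colony counts would mostly reflect spores. Quantitative PCR of a single-copy Trichoderma sequence shared by both strains gives a workable measure of amount, though spores contribute to it too. It should be expressed per colony area, because Fusarium DNA may decline under attack and distort a ratio.

Tell the client that day-five coverage is the same to within three points, which I am confident of, but that heaviness of colonisation remains unmeasured. A hidden density difference is only a possibility. On day five, cut out each whole Fusarium colony with its overgrowth and underlying agar, freeze it, and compare Trichoderma DNA per unit colony area by qPCR across all sixteen plates.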